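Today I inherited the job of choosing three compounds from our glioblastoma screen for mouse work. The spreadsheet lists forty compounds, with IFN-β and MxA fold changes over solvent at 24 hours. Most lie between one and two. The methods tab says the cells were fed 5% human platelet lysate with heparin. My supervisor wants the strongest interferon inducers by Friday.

My shortlist is only as good as those solvent wells, and platelet lysate can stimulate the very pathway we scored. A high baseline would squeeze real hits towards one, while priming might flatter others. I cannot correct either from this spreadsheet, and halving the lysate may leave the signalling on.

I need to split early cells into lysate and heparin-free 10% fetal bovine serum (FBS), allowing two or three passages initially. Then I will compare resting cells at equal density at 24 hours, adding an FBS plus heparin arm. Three independent cultures will give me phospho-STAT1, total STAT1, a loading control, IFN-β and MxA. Every 2^(−ΔΔCt) must use the FBS vehicle as calibrator, or the offset disappears.

Once FBS cells are stably quiet and respond to interferon and transfected poly(I:C), I will bank them and retest in one serum lot, including the apparent failures. The effect on screens is only inferred, so equally quiet, similarly responsive cultures would let the old ranking stand. Friday's list will have to be marked provisional.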